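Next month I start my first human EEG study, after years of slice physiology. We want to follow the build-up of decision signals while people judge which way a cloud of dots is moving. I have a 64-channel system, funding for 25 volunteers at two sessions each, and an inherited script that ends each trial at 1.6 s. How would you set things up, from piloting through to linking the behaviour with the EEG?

I would target the centroparietal positivity, which builds as evidence accumulates.

1. Pilot behaviour in five people, extending the deadline to about 2.5 s, since 1.6 s, even unpenalized, may make people demand progressively less evidence. Log timeouts separately.
2. Train volunteers, then choose four coherences spanning roughly 60 to 95% correct. Collect about 600 trials per session.
3. Precede coherent motion with random motion of variable duration, separating decision signals from visual onset responses.
4. Run two EEG pilots, checking triggers with a photodiode. Sample at 500 Hz or more, filter offline at 0.1 to 30 Hz, and remove blinks with independent component analysis.
5. Average around CPz and Pz, aligned to both coherence onset and response.
6. Deadlines do not always induce urgency, so check for rare timeouts plus accuracy declining to roughly chance at yours.
7. Fit hierarchical diffusion models with drift variability, comparing fixed and collapsing bounds, including their predicted timeouts and late accuracy. Relate build-up slope to drift rate, testing within coherence too, since difficulty drives both.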